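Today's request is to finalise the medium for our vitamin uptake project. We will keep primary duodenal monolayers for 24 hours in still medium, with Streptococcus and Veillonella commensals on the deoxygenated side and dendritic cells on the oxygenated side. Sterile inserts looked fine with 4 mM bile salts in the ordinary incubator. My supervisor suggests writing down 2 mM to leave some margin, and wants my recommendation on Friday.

I cannot recommend either number from those inserts. Bile that is harmless in air can kill under apical hypoxia. Yet simply repeating the sterile test under hypoxia would mislead me too, because bile and commensals that are each damaging can be harmless together. Halving the bile might even remove the restraint on bacterial growth.

So Friday's answer has to come from fully assembled cultures. I will prepare 0, 2, 4 and 8 mM at four parts bile salt to one part phosphatidylcholine, with and without our inoculum, using dendritic cells and the real oxygen arrangement throughout.

Looking fine is not enough, as a dead sheet can stay attached. I need live/dead staining and Lucifer Yellow permeability, supported by cytokines and viability qPCR. My benchmark is the hypoxic insert with no bile or bacteria, and replicate spread sets the tolerance. If inoculated 4 mM wells meet it, I will recommend 4 mM, however bad the single additions look. Otherwise I will take the nearest passing dose. Support for this effect is slim, so I will recheck whenever donors or strains change.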